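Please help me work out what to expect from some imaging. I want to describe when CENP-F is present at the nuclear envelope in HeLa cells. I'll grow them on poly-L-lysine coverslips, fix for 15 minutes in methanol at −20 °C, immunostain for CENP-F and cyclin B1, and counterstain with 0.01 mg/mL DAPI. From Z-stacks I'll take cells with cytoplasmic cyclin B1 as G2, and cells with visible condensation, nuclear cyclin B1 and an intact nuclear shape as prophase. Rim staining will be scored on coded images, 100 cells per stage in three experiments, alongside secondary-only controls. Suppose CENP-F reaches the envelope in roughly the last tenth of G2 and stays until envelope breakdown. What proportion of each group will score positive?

In an asynchronous culture, the fraction of cells showing a feature approximates the fraction of the stage for which it lasts. A rim present for the last tenth of G2 should therefore appear in about a tenth of G2 cells, and in every prophase cell with an intact envelope.

The main concern is whether the staging rules put cells in the right groups. Cyclin B1 becomes detectable in the cytoplasm during late S phase, so some rim-negative S cells may count as G2. If they made up a quarter of that group, 10% would fall to 7.5%. In the other direction, condensation begins shortly before cyclin B1 enters the nucleus, so a few rim-positive early prophase cells could count as G2. Several minutes of overlap against a G2 of roughly three to four hours would add only a few percentage points. These errors are small and partly cancel. The prophase group is more secure, because condensation and nuclear cyclin B1 together mark a narrow window inside the proposed positive period. Cells just starting envelope breakdown could slip in, but requiring an intact nuclear outline should keep them few.

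A second concern is that CENP-F is abundant inside the G2 nucleus and could obscure a faint rim. Masking would have to affect a large share of positive cells to alter the pattern. Methanol extracts some soluble protein while generally retaining envelope-bound material, and central optical sections should distinguish a bright ring from the nuclear interior, so only the weakest rims are likely to be missed.

The expected result is about 10% positive in G2, plausibly 5–15% in a given count of 100 cells, and close to 100% in prophase, with a rough practical allowance of 90–100%. The design should correctly show CENP-F arriving at the envelope late in G2 and remaining through prophase.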